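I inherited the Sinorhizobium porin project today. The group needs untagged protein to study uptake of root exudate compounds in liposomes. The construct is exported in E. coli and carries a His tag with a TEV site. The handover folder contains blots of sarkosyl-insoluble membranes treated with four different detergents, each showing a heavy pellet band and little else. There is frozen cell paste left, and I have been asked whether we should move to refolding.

What do these blots actually establish? All four extractions began after sarkosyl, which can itself make a recombinant porin unextractable. A fifth detergent on that pellet might teach me nothing. Even if this procedure works in Sinorhizobium, I need an untreated control from E. coli before I call anything misfolded.

I'll make total membranes from the paste and compare aliquots with and without sarkosyl, using 1% SB3-14 and 5% Elugent on each. Every pellet and supernatant, wash included, goes on the blot at equal cell equivalents. I also need trial digests, as SB3-14 could give me plenty of protein while disabling TEV.

Supposing untreated membranes and Elugent look good, I'll homogenise the batch in 5% (v/v) Elugent, 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, adding EDTA-free protease inhibitors. It will rotate overnight at 4 °C, then spin for an hour at 100,000 × g.

I'll dilute the supernatant fourfold, reaching 1.25% Elugent, and circulate it through nickel resin for another night at 4 °C. The wash buffer needs 0.25% Elugent and 30 mM imidazole, rising to 250 mM imidazole for elution. Then I'll add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. My porin should flow through a second nickel column. Gel filtration will replace the Elugent mixture with something defined, initially 0.45% (w/v) C8E4.

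Skipping sarkosyl brings inner membrane proteins along, but those columns should remove them. I'll judge folding at the end, by oligomer size and by gel migration with and without boiling.

I shouldn't promise success, since support for this route is slim and qualitative, and sarkosyl suits many porins. The paired blot will show whether it applies here. Refolding can wait until then.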